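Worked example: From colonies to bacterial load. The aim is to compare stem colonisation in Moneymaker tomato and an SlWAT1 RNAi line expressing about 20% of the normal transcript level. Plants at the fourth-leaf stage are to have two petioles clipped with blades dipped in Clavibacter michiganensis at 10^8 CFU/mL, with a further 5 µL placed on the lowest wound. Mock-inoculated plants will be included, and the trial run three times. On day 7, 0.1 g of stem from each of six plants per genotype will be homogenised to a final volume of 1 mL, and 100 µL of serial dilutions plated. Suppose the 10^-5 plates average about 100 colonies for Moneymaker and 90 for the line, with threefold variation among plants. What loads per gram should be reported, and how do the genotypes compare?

Your plates count viable bacteria released from the stem. One hundred colonies from 0.1 mL of a 10^-5 dilution means 10^8 CFU/mL in the homogenate. That 1 mL contains 0.1 g of stem, giving 10^9 CFU/g, and 90 colonies gives 9 × 10^8 CFU/g.

Could you get those counts without colonisation? The 5 µL drop supplies 5 × 10^5 CFU, and the blades perhaps a roughly similar amount, whereas each sampled piece holds about 10^8. Leftover inoculum would therefore contribute around 1% even if all of it ended up in that piece. Other stem bacteria are unlikely to approach these numbers, and would show up on the mock plates.

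The remaining 20% of SlWAT1 transcript might also provide enough function to hide an effect that complete loss would reveal. That would matter if you concluded that the gene plays no part in bacterial growth. Your comparison, however, is between this line and Moneymaker, and residual expression is part of what the line is, so it distorts neither count. If the knockdown had no effect on colonisation, you would expect what you see here, with similar means and overlapping values. A 10% difference is tiny beside threefold variation among plants, and is about the counting noise of a single 100-colony plate.

Report about 1 × 10^9 CFU/g fresh stem for Moneymaker and 9 × 10^8 CFU/g for the RNAi line, or 9.0 and 8.95 log10 CFU/g. Both are heavily colonised, with no detectable difference between the genotypes at day 7 under this inoculation.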